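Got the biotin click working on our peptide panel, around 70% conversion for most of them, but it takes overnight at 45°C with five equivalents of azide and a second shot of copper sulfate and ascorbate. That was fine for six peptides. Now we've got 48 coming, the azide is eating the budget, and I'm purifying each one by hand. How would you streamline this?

I'd fix the catalyst first, since needing a second dose suggests oxygen is killing it. Try 1 mM peptide, 1.2 to 1.5 equivalents of azide, 1 mM copper sulfate premixed with 2 to 5 mM THPTA, and 10 mM fresh ascorbate added last. Use degassed HEPES/DMSO at pH 7.5, tightly capped, for two hours at room temperature.

Check three peptides by LC-MS, including your worst. For stragglers, add DMSO if cloudy, or more copper/THPTA if rich in histidine or cysteine.

Then run all 48 together, quench with EDTA, and use a 96-well C18 plate. Free biotin azide may co-elute and compete for streptavidin, so scavenge it with alkyne resin before quenching. Reserve HPLC for failures.

If the peptides aren't made yet, have them biotinylated on resin and skip the click.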